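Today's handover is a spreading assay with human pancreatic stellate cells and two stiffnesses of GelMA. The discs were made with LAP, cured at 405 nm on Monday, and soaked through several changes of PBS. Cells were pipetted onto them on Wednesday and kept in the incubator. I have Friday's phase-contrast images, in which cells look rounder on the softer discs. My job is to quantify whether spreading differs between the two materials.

Round stellate cells and photocured GelMA make me think about who was present when the lamp came on. If cells are suspended in the precursor, they experience LAP and light together, which can kill them, probably through radicals. In that setting roundness may signal death, and two hours in 5 mM N-acetylcysteine followed by washing is worthwhile before embedding.

These cells arrived two days after curing, onto washed discs. The short-lived radicals were long gone, and the cells never saw the curing light. That source of injury is absent, so I have no reason to request pretreatment or repeat the seeding.

I will analyze this as an ordinary surface spreading assay. I will hide the group labels, outline individual cells using the same rules throughout, and measure projected area and circularity. Then I will summarize each disc and compare the materials, keeping track of which discs came from independent preparations. If the visual impression holds, I will report less spreading on the softer formulation.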